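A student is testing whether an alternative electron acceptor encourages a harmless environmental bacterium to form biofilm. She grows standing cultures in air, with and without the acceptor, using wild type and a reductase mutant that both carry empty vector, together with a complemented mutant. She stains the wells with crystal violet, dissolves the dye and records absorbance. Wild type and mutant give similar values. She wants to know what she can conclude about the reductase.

**1. How does a well produce its reading?**

Cells attach in a ring where liquid meets air and in a film on the oxygen-poor floor. Solvent pools their dye. Anaerobic respiration may increase only the floor film, while an empty vector can inflate the ring. If the floor holds fraction f of the untreated stain and changes k-fold, the total changes by 1 + f(k − 1). A tripled floor doubles the total when f is 0.5 but gives only 1.2-fold when f is 0.1. Her similar totals therefore cannot rule out a role for the reductase.

**2. Which changes matter most when she repeats the experiment?**

She should add plasmid-free wild type and mutant, which test the gene and reveal effects of the vector or selection. She should also inspect the stain before dissolving it. Having chosen her primary measure, she grows all five strains with and without acceptor in 200 µL flat-bottom wells. After staining and drying, she takes side and underside photographs and scores ring and floor separately. Totals suffice if rings are modest or the effect is large.

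**3. How can she quantify the response if rings dominate or differ?**

She pipettes 50 µL of 30% acetic acid onto the floor without touching the walls, covers it for 15 minutes without shaking, and moves it all into 50 µL of solvent in a new plate. Next she extracts the walls in 250 µL for 15 minutes and transfers 100 µL.

Both are read at 590 nm against matching blanks. Amount equals (absorbance − blank) × dilution factor × extraction volume, giving multipliers of 100 for the floor and 250 for the ring. She compares floor, ring and total responses between strains.

Because this extraction is untested, she first checks that it clears the floor, spares the ring and adds up to parallel whole-well extractions. Otherwise, she measures floors by imaging. Finally, she confirms complementation by assaying the respiration product.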